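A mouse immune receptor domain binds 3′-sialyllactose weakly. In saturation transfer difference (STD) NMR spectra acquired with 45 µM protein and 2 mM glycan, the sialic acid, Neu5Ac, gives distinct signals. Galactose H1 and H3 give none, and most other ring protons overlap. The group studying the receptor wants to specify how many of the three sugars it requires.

Answering "one" could leave out an essential sugar. STD = (Ioff − Ion)/Ioff measures saturation reaching nonexchangeable protons within about 5 Å of protein protons. Galactose contacts at O4 and C6 can therefore leave H1 and H3 unaffected, with any response hidden in overlap.

Now suppose those contacts are worth 1.4 kcal/mol. Removing them raises Kd about tenfold. With excess ligand, occupancy equals [L]/([L] + Kd), so an illustrative change from 4 to 40 mM lowers occupancy at 2 mM from a third to about 5%. Removing an unseen contact can thus erase the visible signals.

This gives the test. Under matched conditions, compare the parent with 2-O-methyl-α-Neu5Ac, which lacks galactose, and 6′-sialyllactose, which repositions it. If both bind, Neu5Ac suffices. If neither does, galactose and its linkage probably matter. Glycoside failure alone suggests linkage-tolerant contacts, and isomer failure alone suggests a clash.

This argument establishes possibility, not frequency. State the concentration with each negative and confirm by affinity measurements, since slow dissociation also suppresses STD.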